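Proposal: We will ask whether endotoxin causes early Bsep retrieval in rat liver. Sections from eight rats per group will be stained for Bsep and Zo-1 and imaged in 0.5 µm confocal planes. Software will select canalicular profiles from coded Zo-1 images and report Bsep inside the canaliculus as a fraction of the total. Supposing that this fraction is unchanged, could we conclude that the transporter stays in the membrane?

Review: Biased choice of canaliculi is the usual objection, but automatic selection on coded Zo-1 images answers it. My concern is that the score pools membrane with the void it surrounds. Narrow sections through such regions catch differing proportions of each, and that variation can bury a biological shift.

In this design, the canalicular center will sometimes contain microvilli and sometimes bare lumen, regardless of treatment. Probably for that reason, inside/total is an insensitive measure and can miss real retrieval. An unchanged value would not show that Bsep stays put, and might send the project after another mechanism prematurely.

The primary endpoint should be junctional Bsep relative to nearby cytoplasm, with no contribution from the center. Please define three zones on each side: 0.5 µm centered on the Zo-1 peak (M), the following 0.5 µm outward (N), and 1 µm deeper in the cell (F). Sum the sides and compare M/(N + F) between animals. Include livers with known retrieval, and interpret a negative endotoxin result only if the ratio falls in those.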